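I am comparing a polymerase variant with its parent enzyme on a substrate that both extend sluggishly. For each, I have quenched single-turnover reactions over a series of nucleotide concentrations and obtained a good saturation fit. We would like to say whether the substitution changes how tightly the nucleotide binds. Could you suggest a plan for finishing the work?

Most people would divide one midpoint by the other, but that ratio need not reflect affinity. Even when nucleotide escapes much faster than it reacts, a midpoint can overshoot the net Kd by up to roughly an order of magnitude. Your substitution might instead alter stimulation by a second nucleotide, a mechanism so far inferred from a single polymerase and mismatch.

Treat both proteins as follows.

1. Install a closure-sensitive fluorophore and confirm unchanged activity and fidelity.
2. Above all, measure net Kd directly on excess dideoxy-blocked DNA. Start well under the midpoint and correct for dilution and inner-filter effects.
3. Measure initial binding, closing and opening by stopped-flow at fixed free magnesium. Verify opening by trapping released nucleotide, and check net Kd = Kground/(1 + kclose/kopen).
4. Gather matching fluorescence and quench time courses with an unblocked primer to expose dideoxy artifacts.
5. Fit the raw data jointly by numerical integration. If the gap survives simpler models, test nucleotide activation and calculate its flux.

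Base your conclusion on net Kd values for the same primer, and list the midpoints separately as Km.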